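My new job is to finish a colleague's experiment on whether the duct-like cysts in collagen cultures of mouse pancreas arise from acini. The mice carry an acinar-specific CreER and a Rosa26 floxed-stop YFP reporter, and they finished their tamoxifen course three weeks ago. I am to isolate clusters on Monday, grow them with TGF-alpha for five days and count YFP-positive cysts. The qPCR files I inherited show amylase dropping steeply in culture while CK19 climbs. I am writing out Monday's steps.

Does anything here need the acinar promoter to stay active in the dish? It would if I were delivering Amylase-Cre by adenovirus after isolation, as people do with human tissue. There the promoter wanes at 37°C just when Cre is needed, which is the reason for giving the virus overnight at 4°C and warming afterwards.

These animals had tamoxifen weeks ago. The stop cassette was removed while the acinar cells were still in the pancreas, and Rosa26 will keep YFP on in their descendants regardless of amylase. There is nothing left to deliver, and a cold night could add no label.

So Monday follows the normal routine. I will digest the pancreas, fix a small sample, embed the remainder in collagen and put it directly at 37°C, with and without TGF-alpha. The fixed sample will tell me what fraction of amylase-positive cells start out yellow and whether any duct cells do. On day five I will stain for CK19 and compare the proportion of labelled cysts with that starting fraction.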